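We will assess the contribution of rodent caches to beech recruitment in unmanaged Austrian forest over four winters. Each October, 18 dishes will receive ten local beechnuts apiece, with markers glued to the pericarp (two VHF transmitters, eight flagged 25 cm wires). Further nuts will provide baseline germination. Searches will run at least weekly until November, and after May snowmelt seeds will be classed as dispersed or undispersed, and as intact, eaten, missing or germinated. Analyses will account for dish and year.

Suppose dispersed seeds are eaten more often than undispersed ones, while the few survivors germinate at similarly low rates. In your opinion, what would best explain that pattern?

Mice and voles move beechnuts in order to eat them, either at once under cover or later from a store. A dispersed seed has therefore already been found by a consumer that has the whole winter to return to it. Undispersed seeds include those overlooked or rejected, so heavier consumption after dispersal is unsurprising.

The markers could conceivably suppress germination and conceal a benefit of caching. Both groups carry them, but that alone does not ensure cancellation, since severe damage would push both towards zero and a wire might hinder burial specifically. However, glue on the pericarp leaves the embryo unpierced, and a trailing wire still permits shallow caching. Tags would have to disable most viable seeds or prevent most burial to erase a large benefit, which is unlikely. Dormancy, drying and fungal attack readily explain low field germination, and the baseline nuts will show whether the seed lot was poor to begin with.

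The groups also differ because rodents choose sound nuts and tend to leave empty or infested ones. This could widen the difference in consumption, so that difference is not purely an effect of being moved. For germination, the initial choice favours dispersed seeds, while selective recovery from caches works the other way. Neither is likely to alter the recruitment balance much when so few seeds remain.

The best explanation is that rodents act mainly as seed predators here, with caches serving as temporary food stores that are largely recovered or pilfered before spring. The few escapees face much the same limits on germination as seeds left in place. Caching would thus contribute little to recruitment in these winters, although so few survivors cannot exclude a modest germination benefit, and more caches might escape in a heavy mast year with few rodents.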